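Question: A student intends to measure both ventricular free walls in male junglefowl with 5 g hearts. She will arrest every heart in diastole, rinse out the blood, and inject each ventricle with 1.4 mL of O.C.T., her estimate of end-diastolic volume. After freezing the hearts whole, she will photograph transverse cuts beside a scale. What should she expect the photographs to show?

Model answer: Variation in contraction would ordinarily be the first worry, but all these hearts are stopped in the same phase.

More important is that a fully loaded compartment is about to undergo a change of state. When water-rich contents freeze, they push outward at the very time that the surrounding tissue is becoming unable to stretch.

The thin right ventricle is least able to bear this. She should expect some photographs to show a split right free wall and escaped medium, even in hearts that looked perfect after injection. Those specimens will be lost to measurement.

Expansion is only the probable explanation, but the practical limit is known: even one predicted stroke volume can rupture this wall. Stroke volume in millilitres is 0.175 × M^1.05, which gives about 0.95 mL for a heart mass M of 5 g. She should inject half of that, 0.47 mL per ventricle, about a third of her intended fill, and check a few frozen spares for tears before committing the rest.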